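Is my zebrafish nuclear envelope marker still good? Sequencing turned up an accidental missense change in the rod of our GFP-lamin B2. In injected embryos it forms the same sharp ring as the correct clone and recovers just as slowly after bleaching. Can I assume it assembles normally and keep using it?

Not yet. Lamin B2 carries a farnesyl anchor, which may produce both the ring and the slow recovery even if polymerization is poor. Change the CaaX cysteine to serine in both clones, then repeat the imaging and bleaching with all four at similar expression in the same cell type. Compare the two unanchored proteins with each other, since anchor loss alone weakens the ring. If the mutant is now more cytoplasmic or mobile, anchoring probably hid a defect. Evidence for this is limited and comes from flies, so treat it as a possibility to test in fish.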